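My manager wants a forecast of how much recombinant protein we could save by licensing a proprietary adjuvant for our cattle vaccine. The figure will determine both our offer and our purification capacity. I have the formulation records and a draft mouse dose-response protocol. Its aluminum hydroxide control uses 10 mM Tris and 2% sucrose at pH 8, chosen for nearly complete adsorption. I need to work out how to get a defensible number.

The saving depends on how much antigen alum needs to match the new adjuvant, so a weak control would inflate the whole forecast. This control has almost no salt. Such alum can bind well yet immunize poorly, perhaps requiring ten times the antigen or more. That size is very uncertain, but we could end up paying royalties for a gain that sodium chloride would provide.

First, I will calculate the final ionic strength, counting dilution by the gel. Using I = ½Σcz², with each ion's concentration c and charge z, I get about 5 mM at most from this buffer. Sucrose does not count.

Second, I will make the main control with final concentrations of 5 mM Tris, 2% sucrose and 140 mM NaCl at pH 8. PBS is my fallback, bearing in mind that phosphate competes for binding sites.

Third, I will measure adsorption again, confirm conformational epitopes and look for precipitation. I can live with 70–80% bound, whereas something below 20% would worry me.

Fourth, I will specify mixing and holding times and track particle size for consistency. I have no optimal size to aim for.

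Fifth, I will test three antigen doses across a hundredfold range with aluminum held constant, choosing the control by antibody response and, ideally, a functional assay. Support for salt rests on one antigen and one mouse strain, with Tris concentration also differing, so I would like an otherwise identical low-salt arm. If we can fund only one alum arm, it gets salt.

Sixth, I will include protein alone and compare adjuvants after each injection, because a tie can disappear with another boost.

Finally, I will divide the dose that the best alum needs to reach our target response by the dose that the licensed adjuvant needs. That rough ratio goes into the forecast, marked provisional until we confirm it in cattle.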